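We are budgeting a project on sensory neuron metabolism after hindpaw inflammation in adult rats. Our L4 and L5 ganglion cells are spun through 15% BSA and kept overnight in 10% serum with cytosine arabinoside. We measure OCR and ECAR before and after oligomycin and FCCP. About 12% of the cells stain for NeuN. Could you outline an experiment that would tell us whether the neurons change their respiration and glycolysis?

Adult sensory neurons are far larger than their companions, which probably explains why they can dominate ECAR as well as OCR despite their numbers. Purification may therefore add losses without helping. Support for this is narrow, so validate it in inflamed and control animals.

1. Seed directly onto uncoated plastic, which grips non-neuronal cells much better than neurons.
2. Soon afterwards, flush the neurons from several sister wells with repeated changes of medium. Work out the delay and wash number by staining.
3. Give flushed and untouched wells the same injections the following day.
4. Count NeuN-positive and total nuclei. Flushed wells must retain abundant non-neuronal cells, and leftover neurons will inflate your estimate.
5. Divide the background-corrected flushed rate by its non-neuronal count, multiply by the untouched wells' non-neuronal count, and divide by their corrected rate. Repeat for both readouts, basal and stimulated.

If these shares cannot plausibly explain the inflammation effect, use mixed cultures, normalize to total nuclei, and confirm similar neuronal proportions between groups. Otherwise, enrich or report whole-culture rates.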